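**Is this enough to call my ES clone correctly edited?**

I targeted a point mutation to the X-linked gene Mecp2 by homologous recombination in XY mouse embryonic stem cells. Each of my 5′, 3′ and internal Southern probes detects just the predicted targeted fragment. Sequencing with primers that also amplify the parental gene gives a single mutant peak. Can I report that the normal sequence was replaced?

**Best answer:** Most people would start by reading the blots and trace at face value, and here that is right. The reading becomes unsafe in heterozygotes, where a second chromosome supplies normal sequence and can conceal a normal copy retained in a large tandem duplication.

Your XY cells have only one X, so nothing provides that cover. A retained copy would have shown up as a normal band and a mixed peak, and you see neither. Report the replacement and continue with routine clone checks. This question needs no additional dosage assay.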